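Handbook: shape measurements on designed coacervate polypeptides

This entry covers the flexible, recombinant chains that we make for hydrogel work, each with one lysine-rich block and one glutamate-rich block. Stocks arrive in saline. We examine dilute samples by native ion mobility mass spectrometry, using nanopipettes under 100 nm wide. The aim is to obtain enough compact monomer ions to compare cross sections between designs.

1. Exchange into about 20 mM ammonium acetate, if solubility allows. Low ionic strength preserves the attraction between blocks that keeps chains compact.
2. Omit NaCl, although the tips tolerate it. Screening opens the chains, producing extended, highly charged ions, and outweighs compaction by sodium adducts.
3. Include ammonium acetate when calculating I = ½Σcᵢzᵢ² from ion concentrations and charges, because volatile salts also screen.
4. Check each design against a saltier sample under identical settings, comparing intensity-weighted compact fractions across all charge states, because evidence for this behaviour is still narrow.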